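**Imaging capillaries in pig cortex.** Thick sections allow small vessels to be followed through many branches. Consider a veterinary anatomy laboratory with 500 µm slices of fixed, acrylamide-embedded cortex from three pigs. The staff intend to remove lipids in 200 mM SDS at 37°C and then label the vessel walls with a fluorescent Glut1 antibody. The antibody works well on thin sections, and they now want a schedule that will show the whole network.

Longer delipidation does not guarantee deeper labeling. Comparable mouse tissue stains best after one to two days and less deeply by three, probably because epitopes deteriorate even as transparency improves. Findings differ among laboratories, so test the pig tissue directly.

Clear slices from each animal for one, two or three days, stain for 18–24 hours, and collect matched full-thickness stacks. In every plane, subtract mean background from mean vessel intensity. Choose the time that keeps this signal above half its peak farthest in, rejecting dim preparations, where epitope loss can mimic penetration.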